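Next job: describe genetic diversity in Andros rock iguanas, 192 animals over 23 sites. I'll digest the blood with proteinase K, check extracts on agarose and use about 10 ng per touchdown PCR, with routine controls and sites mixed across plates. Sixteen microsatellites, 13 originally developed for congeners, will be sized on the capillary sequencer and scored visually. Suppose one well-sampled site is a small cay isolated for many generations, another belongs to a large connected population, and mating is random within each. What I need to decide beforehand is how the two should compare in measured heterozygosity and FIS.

Heterozygosity and FIS measure different things. On a small, isolated cay, drift removes roughly 1/(2Ne) of the heterozygosity each generation, so an effective size of 25 would lose about 40% in 25 generations. FIS compares observed heterozygosity with that expected from the site's own allele frequencies. Random mating keeps these close, however related the animals have become.

The main technical risk is that primers from congeners miss some alleles, or that visual scoring overlooks them, making heterozygotes appear homozygous. A null allele at frequency 0.1 would raise FIS at that locus by roughly 0.2, but two such loci among sixteen would shift the average by only about 0.02. A substantial overall deficit would require common failures across many loci, which is unlikely with closely related species and 10 ng of checked DNA. Any affected loci should stand out individually, and both sites share the same markers and plates.

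The cay should therefore show lower observed and expected heterozygosity, with fewer alleles, while FIS should be near zero at both sites. The cay's estimate will be noisier, because fixed loci are uninformative, and may be slightly negative if breeders are very few. Its accumulated inbreeding will appear as lost diversity and greater differentiation.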